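A hasty reader sees two DNA-damage markers fade from drug-treated cells and concludes that repair has been confirmed twice. But both markers depend on one signalling pathway. In some mutants they fade while the breaks persist, possibly because signalling is impaired. Results that hang on the same vulnerable step amount to little more than one result.

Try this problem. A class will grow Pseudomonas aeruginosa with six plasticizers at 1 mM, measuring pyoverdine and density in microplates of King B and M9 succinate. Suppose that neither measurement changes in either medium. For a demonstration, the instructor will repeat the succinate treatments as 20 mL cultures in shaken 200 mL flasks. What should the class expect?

Match the parts before answering.

| Role | DNA repair | Pigment experiment |
|---|---|---|
| Apparent corroboration | Two markers | Two media |
| Common dependency | Signalling pathway | Growth in wells |
| Tempting conclusion | No breaks remain | No compound acts |
| Independent test | Physical break assay | Another vessel |

The demonstration removes the common dependency, so it need not agree. Wells may supply too little oxygen for full production, masking inhibition, although differences in mixing or sorption to plastic are also possible.

Analogy can't supply the size of the difference. It is a particular finding, so far from one strain, that some plate-negative plasticizers reduce pyoverdine by about a quarter to four-fifths in tenth-filled flasks. The class should be prepared for decreases, but cannot predict which compounds will cause them. Before writing "no effect", it should run all six in those flasks at about 180 rpm beside plates, with three biological replicates and solvent controls in each format. It should then compare treated-to-control ratios of pigment per unit density, reporting both if they differ.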